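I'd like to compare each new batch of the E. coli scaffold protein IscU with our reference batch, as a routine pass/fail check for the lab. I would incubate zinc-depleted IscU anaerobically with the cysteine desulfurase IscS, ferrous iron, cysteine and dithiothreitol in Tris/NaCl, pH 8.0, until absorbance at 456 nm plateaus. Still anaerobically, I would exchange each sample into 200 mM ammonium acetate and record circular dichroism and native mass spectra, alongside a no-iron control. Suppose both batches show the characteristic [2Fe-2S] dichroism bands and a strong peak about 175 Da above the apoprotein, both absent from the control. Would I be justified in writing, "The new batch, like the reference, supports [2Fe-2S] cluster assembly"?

Your sentence depends on iron and sulfur ending up as a cluster on IscU, so the thing to ask is whether anything else could produce both readouts.

IscS takes sulfur from cysteine, and with dithiothreitol present some will be released as sulfide. With ferrous iron, this can form iron sulfide colloids or thiol complexes that absorb at 456 nm. The plateau alone would therefore be weak evidence, but you are only using it to time the reaction. Those free species should not give the characteristic dichroism bands, which reflect a cluster held in a chiral protein site. The pyridoxal phosphate of IscS also has a visible dichroism signal, but it is equally present in your no-iron control.

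Sulfur could instead accumulate on IscU as persulfides, adding 32 Da at a time, and metal or salt adducts could bring the total near 175 Da. However, sulfur-only adducts do not need iron, zinc has been depleted, and a chance mixture of adducts would not explain the dichroism. Two irons and two sulfurs add about 176 Da, slightly less after proton displacement, which fits your peak.

The cluster then has to survive buffer exchange and ionization. You are keeping the exchange anaerobic, and any loss or conversion to [4Fe-4S] would weaken the expected signals rather than create a false pass. Could the adduct form only in the electrospray? The dichroism shows a cluster already present in the same exchanged solution, while the mass places it on IscU. A cluster carried over from purification should also appear in the no-iron control.

Some cluster might form from released sulfide rather than by direct transfer from IscS, and the batches might differ in rate or active fraction. Your wording claims neither a mechanism nor equal activity, so it holds either way.

Yes, with those results you would be justified in writing, "The new batch, like the reference, supports [2Fe-2S] cluster assembly." Go ahead with the check as planned.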